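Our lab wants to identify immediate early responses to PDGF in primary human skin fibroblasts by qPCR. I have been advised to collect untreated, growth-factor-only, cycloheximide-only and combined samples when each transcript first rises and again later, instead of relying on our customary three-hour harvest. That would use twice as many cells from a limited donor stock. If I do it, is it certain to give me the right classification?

No, it is not certain to settle every gene, but it reveals early inhibition that your customary harvest would miss. In neonatal rat ventricular myocytes given endothelin-1, cycloheximide partly inhibits some transcripts at 1 h and leaves no clear difference at 2 h. Whether PDGF-treated fibroblasts do this is unsettled, so treat resistance at three hours alone as inconclusive.

A transcript inhibited only early may need new protein for full induction, or it may be an immediate early transcript delayed by drug side effects. Two harvests show the discrepancy without choosing between those causes.

Find each candidate's first rise in a PDGF time course. Then run all four conditions at that time and at three hours, in three independent replicates. A reasonable starting point is 20 μM cycloheximide given 10 minutes before PDGF. The drug-only wells show what the inhibitor induces by itself.

Use the extra cells. Call a candidate immediate early when its induction resists the drug at both times, taking under 20% inhibition as your working cutoff, and withhold that label when it is inhibited at first rise.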